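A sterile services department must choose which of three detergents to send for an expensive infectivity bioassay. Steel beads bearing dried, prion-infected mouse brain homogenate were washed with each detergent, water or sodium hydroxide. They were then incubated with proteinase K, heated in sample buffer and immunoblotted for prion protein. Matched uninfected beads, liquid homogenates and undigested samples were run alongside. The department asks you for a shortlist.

**Which bands count against a detergent?**

Count all prion protein surviving digestion, including faint bands at the undigested position. Protein digested on steel can persist without dropping 6–8 kDa, so scoring only shifted bands could favor a poor detergent.

**What makes that reading trustworthy?**

Uninfected beads must show clear signal that digestion abolishes, and the homogenates must digest normally. These checks matter because evidence for the pattern is limited.

**Which detergents go forward?**

Shortlist those leaving the least signal, judged against water and sodium hydroxide. Even blank lanes need the bioassay.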